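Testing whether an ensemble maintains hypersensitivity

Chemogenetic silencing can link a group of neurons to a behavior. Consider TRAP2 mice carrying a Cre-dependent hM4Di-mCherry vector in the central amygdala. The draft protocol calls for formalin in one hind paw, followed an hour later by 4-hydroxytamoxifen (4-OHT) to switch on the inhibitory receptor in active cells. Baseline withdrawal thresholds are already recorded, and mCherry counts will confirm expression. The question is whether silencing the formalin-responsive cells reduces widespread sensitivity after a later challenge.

The behavioral result depends on which cells acquire the receptor. At one hour, neurons excited by handling and the needle contain CreER and will be captured too. Silencing this mixture could alter withdrawal through cells unrelated to formalin, and subtracting saline counts cannot remove the receptor from them.

Move 4-OHT to about five hours after the paw injection. By then the procedural response has largely subsided, while formalin-driven activity continues. Two hours is generally too soon. Give 50 mg/kg intraperitoneally, made fresh at 5 mg/mL in saline with 5% DMSO and 5% Tween-80.

Support for this interval is preliminary, so verify it before committing the behavioral cohort. Compare mCherry counts after formalin and saline at two and five hours against mice given 4-OHT without a paw injection. Adopt the delay that leaves saline near background and formalin clearly higher, even if fewer cells express the receptor.

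Interpret any silencing effect as belonging to neurons active as sensitization develops. Cells that fired only during acute pain may have escaped capture.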